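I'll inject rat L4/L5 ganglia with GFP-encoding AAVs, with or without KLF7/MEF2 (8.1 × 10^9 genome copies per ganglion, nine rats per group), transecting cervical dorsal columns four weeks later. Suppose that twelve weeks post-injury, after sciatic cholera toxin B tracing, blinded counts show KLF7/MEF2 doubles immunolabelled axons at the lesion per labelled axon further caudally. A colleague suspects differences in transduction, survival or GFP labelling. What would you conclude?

Cholera toxin B travels from the sciatic nerve along myelinated sensory afferents into the dorsal columns, while GFP marks those from transduced neurons. Every labelled axon reaching the lesion must first pass through the more caudal cord, so your caudal count measures the pool of surviving, visible axons in that same animal.

That largely answers your colleague. If one group had twice the transduction, survival or labelling, both counts would rise together and the ratio would stay the same. An artefact would have to change detection specifically near the lesion, in one group, by about twofold. With matched doses, immunolabelling and blinded counting, nothing here suggests that, and uptake of the tracer does not depend on GFP expression.

I would conclude that KLF7/MEF2 roughly doubles the axons present at the lesion per labelled afferent, provided the difference holds across the nine rats per group. This reflects less dieback, more regrowth or sprouting, or a mixture of these. Regeneration through the injury would be a separate claim, resting on counts beyond the lesion.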